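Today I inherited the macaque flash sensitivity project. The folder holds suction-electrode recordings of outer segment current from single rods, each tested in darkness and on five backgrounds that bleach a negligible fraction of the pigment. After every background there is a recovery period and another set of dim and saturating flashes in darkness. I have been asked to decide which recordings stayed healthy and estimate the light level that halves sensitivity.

Ordinarily I would compare the repeated dark blocks, an approach that fails if earlier light changes dark gain in a healthy cell. That happens in On parasol ganglion cells, where backgrounds appear to leave the circuit's suppression of weak responses reduced. For those cells I would want a dim reference background.

These currents, though, come from rod outer segments, upstream of that circuitry. Their dim flash responses are linear, and with negligible bleaching they should recover after the background ends. Darkness is the right reference here.

I will subtract each preflash baseline, average the dim responses, and divide by flash strength. The saturating flashes will give me the dark current. I will compare sensitivity, dark current and time to peak across the recovered dark blocks, dropping stretches with lasting changes beyond trial scatter.

For the remaining data, I will divide sensitivity on each background by the mean of its neighboring dark values. Fitting S/Sdark = 1/(1 + I/I0) against background I then gives I0, the level I was asked for.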